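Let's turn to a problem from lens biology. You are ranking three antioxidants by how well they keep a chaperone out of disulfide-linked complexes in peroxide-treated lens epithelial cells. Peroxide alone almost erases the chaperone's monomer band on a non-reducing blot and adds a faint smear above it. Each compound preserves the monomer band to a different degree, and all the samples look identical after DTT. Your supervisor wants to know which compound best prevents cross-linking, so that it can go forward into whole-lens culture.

You probably want to pick the darkest monomer band. But remember that a blot reports antibody binding. Oxidation may leave a protein at its usual size while making it unrecognizable, and that could account for most of the missing signal. Your winner might simply be best at preserving recognition. Dividing the smear by the lane total won't rescue you, because hidden monomer is missing from the denominator. And DTT in the tube erases cross-links and masking together.

So change the order. Let the gel record size first, and only then reduce. We call this a diagonal gel.

For every condition, including untreated cells, cap free thiols before lysis with five minutes in 100 mM N-ethylmaleimide. Spike in ladder, which will outline the diagonal, and run two non-reducing lanes slowly. Blot one as usual. Slice out its twin and warm it to 65 °C for 15 minutes in 500 mM DTT. That is a starting point, and you titrate until no more signal returns. Now place the strip sideways on another gel, add reducing buffer, run it, and blot.

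Look along the row at monomer height. Protein that was always monomer lies on the diagonal, and we call its signal D. Protein released from complexes lies off to the side, and those spots add up to C. Keep the measurements unsaturated and on the same scale. Then rank your compounds by how far they lower C/(C + D) relative to peroxide alone.

You need three controls. Total chaperone should be constant in reduced lysates. A known disulfide dimer, say peroxiredoxin 1, should land below the diagonal. And reduced samples with and without the thiol blocker should show whether it harms detection.

Don't trust close rankings, since very large complexes may never enter the gel. Also, masking has only qualitative support from one protein. Comparing your two blots will tell you whether it matters for this chaperone.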